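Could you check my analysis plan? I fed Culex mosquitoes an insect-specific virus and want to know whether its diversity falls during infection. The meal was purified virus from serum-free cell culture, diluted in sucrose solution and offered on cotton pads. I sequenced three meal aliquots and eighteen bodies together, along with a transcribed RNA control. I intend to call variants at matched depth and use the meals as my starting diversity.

Your plan is sound. An input sample needs extra scrutiny when its RNA has been in blood, which may oxidize guanine and create rare G>U calls that inflate starting diversity. Your virus went from serum-free culture into sucrose, so that source of damage is absent and needs no correction.

Call variants separately in each sample at matched depth, using the RNA control to estimate background error. Calculate 1 − Σp² at each site, where p is each allele's frequency, average across sites, and compare bodies with meals. Treat G>U like any other substitution.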